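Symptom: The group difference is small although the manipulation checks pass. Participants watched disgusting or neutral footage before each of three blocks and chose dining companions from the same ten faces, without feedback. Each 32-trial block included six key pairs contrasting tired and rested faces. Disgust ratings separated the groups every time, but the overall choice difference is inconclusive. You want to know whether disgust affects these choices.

Reporting that disgust has no effect could mistake a diluted effect for an absent one. Repeated footage can renew the feeling while its influence on choices drops, so pooling three blocks may erase a third to half of the initial difference.

Support for this pattern is limited, so check by plotting the group difference in choices for each block, treating the result as exploratory. Unless it looks stable, rerun with all 18 key pairs directly after the first clip, move secondary pairs later, and preregister the first-block comparison.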